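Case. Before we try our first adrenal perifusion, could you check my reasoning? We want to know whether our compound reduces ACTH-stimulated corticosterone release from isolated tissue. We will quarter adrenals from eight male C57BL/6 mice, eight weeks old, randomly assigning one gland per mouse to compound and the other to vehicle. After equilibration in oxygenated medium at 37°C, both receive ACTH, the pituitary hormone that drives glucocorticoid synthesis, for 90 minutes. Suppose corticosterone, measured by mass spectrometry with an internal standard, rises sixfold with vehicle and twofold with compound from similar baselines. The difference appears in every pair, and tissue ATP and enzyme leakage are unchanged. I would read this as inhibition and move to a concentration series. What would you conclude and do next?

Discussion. The inference depends on whether anything besides inhibition could lower corticosterone between dissection and detection. The glands arrive carrying the effects of handling stress, and quartering adds damaged edges and unequal amounts of cortex. Left and right mouse adrenals also tend to differ in size. However, each animal supplies both arms, assignment is random, and baselines after equilibration are similar. Unequal tissue is therefore a poor explanation for a difference in all eight pairs.

In the chamber, the pieces depend on diffusion for oxygen, and their centres could become hypoxic. That would affect both arms, and the sixfold vehicle response shows that the preparation works. Poisoning by the compound would be specific to one arm, but unchanged ATP and enzyme leakage argue against general injury large enough to explain the result.

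ACTH must then reach the cells. Peptides can stick to tubing, yet the vehicle response demonstrates delivery through this apparatus, and nothing stated suggests that the compound changes it. Once stimulated, the cortex makes corticosterone largely on demand, since steroid cells store little finished hormone. Exhaustion of a stored pool is thus implausible, while continuous flow limits any buildup of products. Reduced receptor signalling, cholesterol delivery or enzyme activity would each be a mechanism for the reduced release, leaving the proposed reading intact.

Finally, the effluent carries both steroid and compound to the mass spectrometer. The compound could suppress ionization, but a conventional coeluting labelled internal standard corrects for that and for extraction losses. The antibody cross-reactivity that can confuse steroid immunoassays does not apply, and corticosterone is the appropriate analyte because it is the main mouse glucocorticoid.

None of these alternatives accounts well for the supposed results. They would support, with good confidence, the conclusion that the compound inhibits ACTH-stimulated corticosterone release from isolated male mouse adrenal tissue without detectable general toxicity. The rise above baseline falls from five baseline units to one, or roughly 80%, with the site of action still open. The concentration series should proceed using the same paired design.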